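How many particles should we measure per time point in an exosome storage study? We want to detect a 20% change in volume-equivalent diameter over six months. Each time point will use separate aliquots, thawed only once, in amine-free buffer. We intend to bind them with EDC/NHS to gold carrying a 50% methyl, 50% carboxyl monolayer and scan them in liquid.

Repeated thawing would be most people's concern, but your single-use aliquots exclude it.

Your count, though, is drawn from whatever withstands being glued down. When mounting alters or filters soft specimens, a larger sample merely makes the wrong value more precise.

This monolayer flattens exosomes, probably by hydrophobic contact and direct anchoring, and cuts their calculated diameter by about half, possibly through rupture or selective capture. If storage mainly affects the large vesicles that go missing, you could wrongly declare the stock stable.

Settle the surface first, since neither replication nor volume correction will mend it. Despite the polycation, poly-L-lysine/glutaraldehyde mica gives better capture and taller exosomes. Use 0.01% poly-L-lysine, 0.2% glutaraldehyde and 15 µL of sample, each for 30 minutes followed by PBS rinsing. The evidence is modest, so verify the starting sizes by electron microscopy. Then measure about 100 particles on each of several mica preparations, and set your final numbers from that scatter.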